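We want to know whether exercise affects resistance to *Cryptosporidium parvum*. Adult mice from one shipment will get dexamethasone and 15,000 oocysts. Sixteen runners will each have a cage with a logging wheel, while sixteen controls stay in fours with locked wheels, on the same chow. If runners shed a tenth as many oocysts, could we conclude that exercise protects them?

Your way of recording the treatment brings a second change with it, because only one arm lives alone. When a measuring arrangement alters living conditions in just one arm, its effects can get credited to the treatment.

Here that would flatter exercise. Single housing by itself can lower *C. parvum* output in immunosuppressed mice by roughly 6- to 56-fold, and leave around four in ten without detectable shedding. The size is uncertain and the cause unknown, but a tenfold drop could appear even if running did nothing.

House both arms in fours, with working or locked wheels randomized by cage. Mark the mice and separate them only for pellet collection, about ten minutes in a clean beaker. Average each mouse's counts over time, keeping nonshedders, and compare log(mean + 1) using cage means. You will lose individual running distances and have four cages per arm, so check power and add cages if necessary.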